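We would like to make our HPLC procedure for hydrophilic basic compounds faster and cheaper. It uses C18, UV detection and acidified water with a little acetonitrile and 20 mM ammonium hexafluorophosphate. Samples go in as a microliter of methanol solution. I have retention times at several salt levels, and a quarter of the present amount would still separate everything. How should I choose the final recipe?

Keep the 20 mM and gain your speed elsewhere. Retention times cannot tell you whether peak shapes will repeat. Near 5 mM, a methanolic injection that was previously tolerated can yield a differently deformed peak each time. Staying below 0.1% of the void volume is no guarantee when retention relies on a sparse counterion.

First, measure the retention factor k at a few acetonitrile levels. Plot log k against organic fraction and interpolate along the roughly straight line to your target. A warmer column also shortens retention, and shorter runs use less salt anyway.

Next, switch the sample diluent to mobile phase wherever solubility permits. If cost forces you down to 5 mM and methanol must remain, reduce the injection to 0.5 µL and check that sensitivity is sufficient.

Finally, challenge the chosen recipe with about six consecutive injections of your highest concentration in its real solvent and volume. Accept it only if widths, tailing, shoulders and areas agree. Do this for every compound, because the evidence comes from nicotine and the boundary between 5 and 20 mM is unknown.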